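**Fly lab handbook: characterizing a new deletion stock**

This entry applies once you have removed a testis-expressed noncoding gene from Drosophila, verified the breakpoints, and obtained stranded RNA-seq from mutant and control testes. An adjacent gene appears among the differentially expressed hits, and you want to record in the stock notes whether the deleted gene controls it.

1. **Plot each strand's uniquely mapped coverage through both neighbors in both genotypes.** This step matters most. Deletions can remove terminators and send transcripts into adjacent genes, which count tables conceal. Scale the plot to show weak signal.

2. **Locate real starts and ends in controls.** Annotations can miss upstream starts and short antisense RNAs. Flag anything that keeps its promoter but loses its end.

3. **Trace flagged RNAs beyond the deletion in mutants, including toward divergent genes.** Sense extensions can add counts without promoter activation, and antisense extensions may reduce expression.

4. **Test stranded counts in retained windows on either side of the deletion.** Only shared sequence compares fairly. Divide reads by window kilobases and millions of mapped reads to judge whether an extension could supply a neighbor's gain.

5. **Assemble mutant reads de novo and confirm with long reads.** Coverage alone cannot establish one continuous molecule.

6. **Check a tissue where the locus is silent.** Changes there suggest DNA effects, sampling differences, or linked background.

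7. **If you find readthrough, record an allele effect with normal function unresolved.** Testing causation requires restoring a terminator. How often this artifact occurs is unknown, so check each stock.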